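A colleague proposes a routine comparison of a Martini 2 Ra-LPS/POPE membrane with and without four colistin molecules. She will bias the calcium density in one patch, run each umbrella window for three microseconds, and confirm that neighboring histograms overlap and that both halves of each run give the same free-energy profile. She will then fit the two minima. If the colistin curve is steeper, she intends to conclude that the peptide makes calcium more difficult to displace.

Matching the calcium density of two patches does not match their physical condition. In this membrane model, forcing calcium out freezes the surrounding ions, core sugars and water even without peptide, and colistin brings that on at gentler depletion. Her overlap and split-run checks could both pass on a frozen patch.

She should indeed expect a steeper colistin curve, by something like a factor of two. Freezing is the probable reason, although the calcium, electrostatics or peptide parameters might also stiffen it directly. The CHARMM36 version does not freeze, and it softens a little with one colistin. Since resolution and parameters both change, that contrast does not isolate a cause.

I recommend the following amendments.

1. Use the same coordinate in both systems, ξ = N/(πr²), where N is the smoothly switched calcium count in a membrane-spanning cylinder with r = 1.2 nm.
2. Run the peptide-free membrane without bias to obtain a mobility baseline.
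3. In every window of both systems, calculate RMSF = √⟨|x − ⟨x⟩|²⟩ for each lipid A phosphate position x. Plot the mean against ξ, with the baseline drawn across it.
4. For the windows to be fitted, and any others with low RMSF, map headgroup-region water density over the final microsecond. Mobile water blurs out, while frozen beads leave sharp spots. Equal averaging times keep the maps comparable.
5. Fit F = k(ξ − ξ₀)² + c near each minimum to obtain the stiffness k and preferred density ξ₀. If all fitted windows retain baseline mobility, her comparison holds within Martini 2.
6. Otherwise, report it as confounded and try fitting only densities at which both systems are mobile. That interval may not exist, and using it may leave the answer unchanged.
7. Check the direction in another force field. Atomistic runs with and without colistin are costly but workable, and would expose a disagreement without deciding which model is correct.

The sampling can go ahead with these additions, but the claim about displacement should be withheld until the second force field supports it.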